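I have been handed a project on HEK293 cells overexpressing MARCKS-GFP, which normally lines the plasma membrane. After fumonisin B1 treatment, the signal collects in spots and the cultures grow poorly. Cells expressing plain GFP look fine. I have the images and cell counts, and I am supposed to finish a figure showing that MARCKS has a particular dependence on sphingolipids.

What would any abundant protein headed for that membrane do here? Plain GFP cannot tell me, because it never goes there. In yeast, disrupting sphingolipid synthesis can drive even harmless membrane-anchored GFP into puncta and make it toxic while sparing soluble GFP. That evidence does not cover human cells, so I need to check ours.

I will put a mammalian Ras membrane-targeting tail at GFP's extreme C terminus, keeping the MARCKS vector and promoter. First I must confirm that it reaches the plasma membrane, leaves untreated cells healthy and is about as abundant as MARCKS-GFP.

Then I will run both beside plain GFP and a binding-impaired MARCKS mutant, with and without a dose that plain GFP cells tolerate. I will score spots separately from growth, since one need not predict the other, and divide treated by untreated growth for each construct.

If anchored GFP responds similarly, my figure shows a general problem handling membrane-targeted proteins. Only a response beyond the anchor's could be particular to MARCKS.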